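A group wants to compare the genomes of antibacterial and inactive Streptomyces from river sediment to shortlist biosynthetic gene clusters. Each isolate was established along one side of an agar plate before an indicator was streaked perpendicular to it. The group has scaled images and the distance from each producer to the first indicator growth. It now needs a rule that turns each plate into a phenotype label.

Assign each label by comparing the entire streak with a matched producer-free control. The reason follows from how a streak forms.

Growth at distance x depends on the cells deposited there and their response to whatever has diffused there. Swabbing a 0.5 McFarland suspension evenly holds the first factor constant, which uniform controls verify. A deficit exceeding the variation among controls then indicates inhibition at x.

If inhibition always weakened with x, growth at the producer's edge would imply growth everywhere beyond it. But indicators sometimes grow at that edge and fail farther away. The first gap is then zero, and an active genome enters the negative group, weakening real associations.

The score must therefore cover every position. For each affected stretch starting at distance a and ending at b, length = b − a. Sum these lengths once for absent growth and separately for impaired growth. An isolate is inactive under these conditions only if both sums are zero. With one clear zone starting at a = 0, this reduces to the ordinary gap.

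Retest isolates with distant zones before fixing their labels. The pattern's cause and general frequency are unknown, so inspect every image.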